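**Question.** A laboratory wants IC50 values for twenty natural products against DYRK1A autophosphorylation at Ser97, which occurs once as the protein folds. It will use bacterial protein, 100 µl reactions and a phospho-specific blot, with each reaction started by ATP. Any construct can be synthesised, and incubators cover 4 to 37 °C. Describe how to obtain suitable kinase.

**Model answer.** A reaction that happens only once must be postponed until the assay. The danger is that the means of postponement also removes something the reaction needs, so a low baseline alone proves little.

Mature DYRK1A stripped with phosphatase regains essentially no p-Ser97. Cold expression postpones the reaction, but wild type then gains none either, probably because cold also suppresses the activation-loop tyrosine phosphorylation that must come first. Either preparation would leave nothing to titrate.

The laboratory should combine cold with a built-in imitation of that first step. It should order Y319E or Y319D, avoiding the Tyr321 counterparts, which aggregate. The construct needs N-terminal GST and C-terminal Twin-Strep tags in a cold-shock vector. After 24 hours at 6 °C with 1 mM IPTG, it is purified cold on Strep-Tactin and then glutathione resin. It stays on the beads, without phosphatase, and is used at 0.5 pmol per reaction.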